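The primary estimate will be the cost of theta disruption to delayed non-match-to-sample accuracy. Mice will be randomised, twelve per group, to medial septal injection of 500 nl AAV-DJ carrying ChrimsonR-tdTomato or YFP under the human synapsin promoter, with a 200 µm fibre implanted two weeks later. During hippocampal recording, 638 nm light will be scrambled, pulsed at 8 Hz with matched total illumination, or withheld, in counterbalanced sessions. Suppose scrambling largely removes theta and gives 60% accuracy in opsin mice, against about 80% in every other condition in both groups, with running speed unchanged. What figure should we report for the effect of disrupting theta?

Let's start with what septal pacing relies on. It is cleanest when we target the inhibitory pacemaker cells, which follow fast pulses and set hippocampal timing. Our synapsin promoter includes those cells, but can also recruit glutamatergic and cholinergic neurons, and acetylcholine can suppress ripples and affect memory directly.

How large would that effect have to be? It would need to cost many points under scrambling and none at 8 Hz, although we illuminate the same cells with the same total light. Muscarinic effects are slow enough to average over pulses, so both patterns should give broadly similar cholinergic drive. Some pattern dependence is possible, but intact performance at 8 Hz makes it an unlikely explanation.

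We also rely on the light doing little by itself, and irregular red flashes might distract a mouse. Yet our YFP mice receive the same flashes and heat and stay at 80%, so we can dismiss that.

We should report a cost of about 20 percentage points: 80 minus 60 for 8 Hz versus scrambled light in opsin mice, less a difference of about zero in YFP mice. We give that with its confidence interval across mice, as the effect of disrupting theta by scrambled septal stimulation.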